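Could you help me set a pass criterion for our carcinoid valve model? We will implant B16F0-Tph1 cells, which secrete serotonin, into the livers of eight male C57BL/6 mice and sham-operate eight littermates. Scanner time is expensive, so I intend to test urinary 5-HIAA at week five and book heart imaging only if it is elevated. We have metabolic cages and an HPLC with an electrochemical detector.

Urinary 5-HIAA comes from serotonin breakdown throughout the body, with much of it originating in the gut. In your model it can stay close to sham values even when the right heart valves roughly double in volume. The tumor's share may be too small to see, or it may be cleared by other routes, but nobody knows. Your criterion could therefore cancel scans on a successful cohort.

Add serotonin to the assay, since it can reveal a difference that 5-HIAA misses. Collect individual 24-hour urines, measure both markers and creatinine, and compare log(serotonin/creatinine) between implanted mice and their concurrent shams. Spike some urine first to establish that you can quantify serotonin at low levels.

Findings vary among labs, so let this cohort show which marker separates your groups. If you can, include unmodified tumors of similar burden. Should those raise serotonin too, treat the signal as nonspecific and check the peak by LC-MS/MS.

Book the scanner if either marker shows a clear, specific rise. If both are flat, test serotonin in culture supernatant and in right ventricular blood from spare mice before canceling.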